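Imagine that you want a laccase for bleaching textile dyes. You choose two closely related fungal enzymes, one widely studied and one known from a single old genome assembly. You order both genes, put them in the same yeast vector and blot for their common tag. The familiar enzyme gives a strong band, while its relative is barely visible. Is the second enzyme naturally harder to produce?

You cannot tell until you know that the fungus really encodes what you ordered. Sequencing your plasmid only shows that the supplier followed instructions.

Remember glycoprotein H of rhesus lymphocryptovirus. Its RefSeq entry looks full-length and well conserved, yet a probable assembly error near residue 614 removes a cysteine without breaking the reading frame, and expression is severely impaired. That is only one gene, so it tells us to check your laccase without telling us the answer.

Trace the record to its submission, then find independently generated sequence or read the gene from the fungus yourself. Align both versions with several laccases and examine each difference, however high the identity. Where you see mismatches beside a gap, a missing conserved cysteine or a new proline, inspect the native DNA.

If fresh reads and conservation favour another version, build it. Blot old, new and comparison enzymes together, using dilutions and unsaturated signals normalised to total protein. Recovery implicates that segment. If the sequences agree or nothing improves, turn to transformation, solubility and real biology.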